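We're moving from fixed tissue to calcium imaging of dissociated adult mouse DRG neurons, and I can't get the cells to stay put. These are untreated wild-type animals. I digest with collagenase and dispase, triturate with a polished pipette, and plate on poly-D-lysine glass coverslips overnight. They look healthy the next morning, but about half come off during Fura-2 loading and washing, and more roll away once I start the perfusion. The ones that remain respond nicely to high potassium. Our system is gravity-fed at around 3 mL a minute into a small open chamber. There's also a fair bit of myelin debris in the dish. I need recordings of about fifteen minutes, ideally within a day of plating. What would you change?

I'd add laminin first, because adult DRG neurons grip poly-D-lysine alone poorly. Myelin competing for the surface and brisk flow are probably making it worse.

- Coat acid-washed coverslips with 0.1 mg/mL poly-D-lysine, rinse well and dry, then add 10 to 20 µg/mL laminin for two hours at 37°C. Don't let the laminin dry.
- Spin the suspension through 15% BSA at about 300 g for 10 minutes with the brake low. Remove the myelin layer and wash the pellet.
- Plate in a central 30 to 50 µL drop, allow one to two hours for attachment in a humidified incubator, then gently add medium.
- Load with 2 to 5 µM Fura-2 AM and 0.02% Pluronic for 30 to 45 minutes at room temperature. Wash by partial exchanges, keeping the cells submerged, and allow 20 minutes for de-esterification.
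- Reduce flow to about 1 mL/min, start it gradually, and aim the inlet at the chamber wall. Recheck your solution exchange time afterward.

On the next prep, compare coverslips with and without laminin, photographing the same field before loading, after washing and after fifteen minutes of flow. If cells still lift during washing, try thin Matrigel or Cell-Tak and shorten the digestion. If they only leave under perfusion, check for bubbles and surging suction.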